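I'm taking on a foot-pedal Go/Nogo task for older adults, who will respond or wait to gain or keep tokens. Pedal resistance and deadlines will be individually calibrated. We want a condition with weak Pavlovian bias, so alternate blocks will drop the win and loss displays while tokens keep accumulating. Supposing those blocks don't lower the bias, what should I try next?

Slow or weak feet are the obvious concern, but individual calibration should deal with them. I'm less sure of the premise that hiding an outcome removes its pull. Cues already learned keep their significance, and what vanishes is the evidence that acting helps. That might leave people feeling powerless, or merely careful.

In young adults pressing buttons, withheld feedback can actually increase bias, by around 40% on modest evidence. Responses fall mostly to loss cues, though accuracy as a whole improves. I can only suspect the same of older people using pedals, but if so, adding more hidden-outcome blocks would be pursuing the wrong manipulation.

My next step would be to test for an increase. I'd split accuracy into all four conditions by block type, adjusting for block number, and look for worse go-to-avoid with better nogo-to-avoid. I'd also check whether go-to-win is at ceiling, where general hesitancy could inflate the score. Then I'd pilot ratings of control after each block, and compare models with a changing go bias, a changing Pavlovian weight, or both, before choosing a replacement manipulation.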